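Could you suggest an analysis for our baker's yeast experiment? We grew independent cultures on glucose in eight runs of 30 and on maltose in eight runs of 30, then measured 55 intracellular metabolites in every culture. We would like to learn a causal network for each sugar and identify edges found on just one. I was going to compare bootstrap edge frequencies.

Your plan fits these data. Had one sugar supplied many more cultures, its greater power could make weak shared edges look unique, and you would choose the resampling separately for each direction. Both supplied 240, so that imbalance is absent.

Repeatedly resample 240 cultures with replacement within each sugar, fitting every network with the same settings. Subtract each edge's maltose frequency from its glucose frequency. Strongly positive values suggest glucose-only edges, and strongly negative values suggest maltose-only edges. Follow up both ends of that single ranking as candidates.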